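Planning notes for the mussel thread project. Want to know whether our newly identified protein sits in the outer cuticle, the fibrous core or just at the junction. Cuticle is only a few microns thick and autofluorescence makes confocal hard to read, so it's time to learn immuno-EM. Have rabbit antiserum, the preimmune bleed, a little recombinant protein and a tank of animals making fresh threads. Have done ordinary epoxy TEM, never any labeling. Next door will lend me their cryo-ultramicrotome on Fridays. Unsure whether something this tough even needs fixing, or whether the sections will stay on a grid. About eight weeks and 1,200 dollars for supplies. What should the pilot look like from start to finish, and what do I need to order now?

I'll try Tokuyasu sections of fresh distal thread, fixed to retain soluble protein (4% formaldehyde, 0.1% glutaraldehyde, two hours). Half goes into LR White in case cryosections split or detach.

Gold secondaries may penetrate dense matrix poorly, so I'll test an unconjugated bridging antibody to give gold more accessible sites.

I'll order unconjugated goat anti-rabbit IgG, 10 nm anti-goat and anti-rabbit gold, Formvar/carbon nickel grids, fixatives, gelatin, sucrose, methylcellulose, IgG-free BSA, glycine and resin (roughly $1,150), borrowing a cryodiamond, loops and uranyl acetate.

Weeks one and two cover blotting both sera against recombinant protein and thread extract, embedding in 12% gelatin, infiltrating overnight in 2.3 M sucrose and freezing.

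Through week five, I'll cut 80 nm cross sections around minus 110°C onto glow-discharged grids for adhesion, quench, block (no goat serum), apply antiserum (1:50, 1:200, 1:800), bridge and then anti-goat gold, and dry in methylcellulose/uranyl acetate. Parallel grids with antiserum and anti-rabbit gold will show whether bridging helps. Threads are sticky, so preimmune, no-primary, no-bridge and antigen-absorbed controls matter.

That leaves three weeks to repeat and compare gold densities across cuticle, junction and core in three animals.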